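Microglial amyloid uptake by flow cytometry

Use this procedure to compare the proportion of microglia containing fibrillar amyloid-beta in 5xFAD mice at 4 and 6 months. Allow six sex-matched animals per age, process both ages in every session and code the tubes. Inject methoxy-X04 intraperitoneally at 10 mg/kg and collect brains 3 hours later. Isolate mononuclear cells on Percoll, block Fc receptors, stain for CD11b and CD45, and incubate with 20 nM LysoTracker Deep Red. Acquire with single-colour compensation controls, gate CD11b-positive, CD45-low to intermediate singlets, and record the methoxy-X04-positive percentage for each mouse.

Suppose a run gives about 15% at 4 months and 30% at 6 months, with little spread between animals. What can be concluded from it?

The first question is whether methoxy-X04 fluorescence really marks amyloid. The dye is lipophilic and enters the brain freely, so some could linger in membranes, and microglia also accumulate autofluorescent material. However, unbound dye largely clears over three hours and is diluted further during isolation, whereas fibrils retain it at concentrated binding sites. To explain the result, background would have to push an extra 15% of cells across the gate within two months. That is unlikely in such young adults, where a small general shift is more plausible than a distinct bright population. Injected wild-type and uninjected 5xFAD samples would confirm the gate. LysoTracker Deep Red is spectrally distant and should contribute very little at 20 nM.

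The second question is whether dye runs short as plaques accumulate. A 25 g mouse receives 250 µg, or roughly 700 nmol. Even if only around 1% passes through the brain, that supplies several nanomoles, against roughly nanomole amounts of amyloid peptide with far fewer than one high-affinity site per peptide. Serious depletion is unlikely, and it would reduce the older group's signal, so it could not create the rise.

The third concerns timing. Fibrils can persist in microglia for days or longer, and the dye can reach material already inside them. The signal therefore reflects amyloid content rather than three hours of engulfment. Debris picked up during isolation may add a little, but cold handling and Percoll separation limit this.

The run supports the conclusion that the proportion of recovered microglia containing fibrillar amyloid-beta roughly doubles, from 15% to 30%, between 4 and 6 months. This fits a growing plaque burden that brings more cells into contact with amyloid. It does not establish that individual cells engulf faster or clear amyloid more effectively.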